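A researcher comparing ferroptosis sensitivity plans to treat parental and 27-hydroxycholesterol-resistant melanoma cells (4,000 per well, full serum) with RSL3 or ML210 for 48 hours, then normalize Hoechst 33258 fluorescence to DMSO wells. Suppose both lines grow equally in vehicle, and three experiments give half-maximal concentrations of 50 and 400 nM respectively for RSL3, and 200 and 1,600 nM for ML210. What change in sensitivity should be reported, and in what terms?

The obvious reading is that the resistant line is eightfold less sensitive to both compounds. The half-maximal concentration rises from 50 to 400 nM for RSL3 and from 200 to 1,600 nM for ML210. Because the lines grow equally in vehicle, a difference in the number of divisions over 48 hours does not explain the shift.

What could undo this is that Hoechst fluorescence reports the DNA remaining in a well, whatever reduced it. If the compounds were killing or arresting cells through some other target, the curves could look much the same and have little to do with ferroptosis.

For that to explain these results, however, two chemically different compounds would have to share an off-target action that outweighs GPX4 inhibition and differs between the lines by the same factor. RSL3 is a chloroacetamide that can react with other proteins, particularly at higher doses. ML210 is converted inside cells to a different kind of electrophile and is considerably more selective for GPX4. The parental values also lie in the usual range for GPX4-dependent killing, well below the roughly ten-micromolar doses at which nonspecific toxicity becomes a serious concern. If such toxicity did contribute at the higher doses needed for the resistant cells, it would lower their half-maximal values and make the protection look smaller. Rescue by ferrostatin-1 is the usual way to name the mode of death formally, but the matching shifts already point strongly to the shared target.

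The straightforward reading therefore holds. The researcher should report that the 27-hydroxycholesterol-resistant cells are about eightfold less sensitive than parental cells to the ferroptosis-inducing GPX4 inhibitors RSL3 and ML210, measured as DNA content relative to DMSO at 48 hours, and give both pairs of concentrations with their variation across the three experiments.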